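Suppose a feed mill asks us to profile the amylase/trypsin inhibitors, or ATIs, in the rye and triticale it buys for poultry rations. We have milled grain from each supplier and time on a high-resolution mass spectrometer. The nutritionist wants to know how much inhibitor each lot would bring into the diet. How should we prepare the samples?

You might pick whatever dissolves the most protein, but wheat teaches us otherwise. In some wheat flours, mild ammonium bicarbonate gives higher ATI totals than protein-rich hot propanol/Tris/DTT extracts precipitated with acetone. Propanol reads markedly lower for inhibitors 0.19, 0.53 and WASI, and higher only for the chymotrypsin inhibitor WCI. Laboratories disagree, and our cereals could behave differently. So we'll take one rye and one triticale through both workflows in triplicate with labelled peptide standards, compare each inhibitor per gram of flour, and adopt whichever reads higher for our targets.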